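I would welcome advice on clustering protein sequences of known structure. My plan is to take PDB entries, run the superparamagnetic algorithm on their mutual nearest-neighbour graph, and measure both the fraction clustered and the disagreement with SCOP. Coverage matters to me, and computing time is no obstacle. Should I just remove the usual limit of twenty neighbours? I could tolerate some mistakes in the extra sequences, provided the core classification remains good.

Removing the limit harms the very core you want to keep. You would gain a few percent in coverage and over a third more errors, mostly in sequences that K=20 already clusters. The extra sequences themselves are right about nine times out of ten.

Instead, work through K=2, 6, 20, 64 and all neighbours, making assignments permanent as you go.

Prepare distances as −1/log10(E), omitting E-values over 0.1. In each round, take the temperature from 0.0001 up to 2, advancing by 0.01 with 200 warm-started iterations and 20 spin states. Neighbours count as linked above a spin correlation of 0.5. Save every leaf, that is, every cluster that dissolves without producing two or more subclusters of three or more sequences. The next round receives only the still-unassigned sequences and one member per leaf, chosen for the lowest summed distance to its companions.

You should cover some 5–10% more than at K=20 while cutting the error rate by a sixth to a third. Spend your computing time on that schedule.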